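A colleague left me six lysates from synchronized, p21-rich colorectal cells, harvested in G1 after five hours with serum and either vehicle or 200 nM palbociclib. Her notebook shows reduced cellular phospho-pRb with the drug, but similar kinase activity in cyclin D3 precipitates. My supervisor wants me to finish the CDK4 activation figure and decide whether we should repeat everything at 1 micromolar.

Those observations can both be right. Cellular pRb was exposed to inhibited kinase, whereas the washed precipitates had probably lost their palbociclib. Once I confirm the decrease relative to total pRb, I have no reason here to go to 1 micromolar.

Would switching to cyclin D1 help? Probably not, since its complexes also tend to keep their activity and T172 phosphorylation. The place to look for a decrease is the p21 precipitate. Although p21 normally accompanies most of this kinase, the active portion seems to be p21-free after treatment.

My figure therefore needs cyclin D1, cyclin D3 and p21 precipitates side by side. I will show recovered proteins, activity divided by CDK4, and the most acidic CDK4 form as a fraction of the total on two-dimensional gels. Showing only p21 would exaggerate the loss of activation, while showing only cyclins would conceal it.

Support for the explanation is qualitative and comes from one line. I will save some lysate, remove p21, and test whether active kinase still precipitates with cyclin D1.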